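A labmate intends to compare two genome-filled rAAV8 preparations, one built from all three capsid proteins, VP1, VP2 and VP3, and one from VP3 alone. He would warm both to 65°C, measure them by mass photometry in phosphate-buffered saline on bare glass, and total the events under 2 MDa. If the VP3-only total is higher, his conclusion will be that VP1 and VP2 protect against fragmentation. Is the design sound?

He could get that result without any difference in breakage. Under these conditions, full rAAV8 generates a diffuse low-mass signal that tracks capsids unbinding from glass, even when ultracentrifugation detects no fragments. Heating beyond roughly 60°C makes capsids with VP1 and VP2 stick, so unbinding drops from about two-fifths of events to a twentieth or less and the diffuse signal subsides. VP3-only capsids retain both.

He should therefore begin by plotting the negative masses that record unbinding. For each preparation, heated and unheated, he needs unbinding/(binding + unbinding) from capsid windows placed symmetrically about zero, plus a matched buffer blank. A symmetric spread that depends on capsids and follows this ratio should receive no identity. Subtracting the blank or the unheated run will not rescue the comparison.

A distinct peak near 0.7–1 MDa could be released genomes. If it vanishes after 30 minutes at 37°C with Benzonase but persists without enzyme, it is DNA.

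He should base the fragmentation comparison on sedimentation velocity ultracentrifugation of both heated preparations.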